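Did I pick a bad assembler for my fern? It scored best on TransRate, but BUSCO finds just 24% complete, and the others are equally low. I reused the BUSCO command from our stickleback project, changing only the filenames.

Probably not. Your stickleback command very likely still specifies a fish or vertebrate lineage, so BUSCO is looking for the wrong genes.

1. Check the lineage named in the short summary, then rerun with -l viridiplantae_odb10 or your version's equivalent. You can also report embryophyta, although ferns tend to score lower on it.

2. Make sure the mode is -m transcriptome, in case the stickleback run was on a genome.

3. Compare the assemblies again. A good one should typically exceed 80% complete on viridiplantae, and high duplication from isoforms is normal. TransRate can favour lean but fragmented assemblies, and RSEM-EVAL complete but redundant ones. They don't always disagree, so run both and let complete and duplicated BUSCOs settle any conflict.

If BUSCO scores stay low, many fragmented genes suggest shallow sequencing or degraded RNA, while many missing ones suggest narrow tissue sampling or excessive filtering.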